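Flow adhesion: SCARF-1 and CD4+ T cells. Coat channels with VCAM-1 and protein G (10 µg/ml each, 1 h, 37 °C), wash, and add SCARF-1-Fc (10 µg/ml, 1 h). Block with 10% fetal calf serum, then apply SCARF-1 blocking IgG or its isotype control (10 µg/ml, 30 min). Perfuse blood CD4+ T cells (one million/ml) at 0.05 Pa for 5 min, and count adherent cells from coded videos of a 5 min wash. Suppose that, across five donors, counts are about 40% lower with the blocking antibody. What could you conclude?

If this result misled you, the likeliest hidden step would be antibody binding itself. The blocking IgG gathers on SCARF-1 while the isotype does not, so it could obstruct neighbouring VCAM-1 with every control looking fine.

To explain the whole effect, though, it would have to hide enough VCAM-1 to lose 40% of adherent cells. An IgG spans roughly 10 to 15 nm and would be attached to SCARF-1 that is already sitting on protein G. VCAM-1 is a separately adsorbed, elongated molecule, and each T cell samples many copies at this gentle shear. Some local masking is possible, but that much additional obstruction seems unlikely.

Protein G could also capture your antibodies through their Fc regions, adding bulk or displacing SCARF-1-Fc. However, SCARF-1-Fc and bovine IgG from the serum will already occupy many sites, and a species- and subclass-matched isotype should behave the same way. Resting CD4+ T cells also carry few Fc receptors, so captured IgG is unlikely to create the difference.

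You could reasonably conclude that immobilised SCARF-1 contributes to CD4+ T cell adhesion under low shear when VCAM-1 is present, with about 40% of adhesion being sensitive to its blockade. That does not show that SCARF-1 captures cells alone, identify its partner on the T cell, or establish its importance on endothelium. Showing that SCARF-1-Fc raises adhesion over an irrelevant Fc protein would strengthen the case, but the straightforward reading stands.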